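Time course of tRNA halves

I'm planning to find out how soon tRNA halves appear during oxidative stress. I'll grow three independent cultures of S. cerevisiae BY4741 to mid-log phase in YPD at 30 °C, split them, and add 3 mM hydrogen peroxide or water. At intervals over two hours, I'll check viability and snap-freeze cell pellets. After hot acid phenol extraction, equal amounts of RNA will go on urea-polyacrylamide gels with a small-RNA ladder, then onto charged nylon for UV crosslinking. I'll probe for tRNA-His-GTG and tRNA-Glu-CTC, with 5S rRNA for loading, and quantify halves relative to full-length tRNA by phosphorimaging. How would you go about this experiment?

My first question is whether the peroxide lasts long enough. At roughly ten million cells per millilitre, 3 mM supplies about 300 femtomoles per cell, far more than a cell's glutathione pool. Catalase, peroxidases and the medium will wear that down, perhaps substantially over two hours, but peroxide enters within seconds and the question concerns onset. A declining dose still has a clear starting time, and the viability measurements will show whether halves precede or accompany cell death.

Next I compare handling time with response time. Pelleting and freezing take roughly two to five minutes, while I would expect halves to accumulate over minutes to tens of minutes. That limits how finely onset can be placed without erasing the time course. Two hours also allows only a little more than one doubling, so mid-log controls are unlikely to exhaust their glucose. Any cleavage from harvesting or hot acid phenol should appear in those controls too.

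Detection could be harder, because halves may amount to only around one percent of the parent tRNA. However, these tRNAs are abundant, phosphorimaging spans roughly four to five orders of magnitude, and a denaturing gel easily separates fragments of about 35 nucleotides from parents of about 75. UV crosslinking and hybridization may favour the longer species, but that bias should be similar at every time point. Each probe may report only one half, which is enough for timing. The large, stable 5S pool is unlikely to shift much, and the within-lane ratio does not depend on it anyway.

I would go ahead as planned. I am fairly confident that none of these risks would distort the result, which will be the earliest sampled time at which halves rise detectably above the matched water control.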